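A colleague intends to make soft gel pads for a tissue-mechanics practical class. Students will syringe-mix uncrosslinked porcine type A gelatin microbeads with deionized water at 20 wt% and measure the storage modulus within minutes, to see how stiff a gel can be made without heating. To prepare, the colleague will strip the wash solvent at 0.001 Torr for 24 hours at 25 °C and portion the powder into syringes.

A modulus taken just after mixing depends on how far the beads have hydrated by then. Air-dried powder takes up a drop of water in about a second, but powder from the proposed vacuum step needs around six times as long. Keeping the chamber at room temperature does not prevent this. The students would get slowly stiffening pads and underestimate what the material can do.

The preparation should change. Lay the washed beads out thinly with good ventilation, at ordinary pressure, 25 °C and roughly 25% relative humidity. After 24 hours, seal them in 400 mg portions, with no final pump-down. Any concern about remaining solvent should be settled by a separate assay.

Give every group 1.6 mL of deionized water and have them remove trapped air, complete 100 cycles in 100 seconds, and measure at once at 25 °C, 1 Hz and 0.5% strain.

An hour of soaking would make the two kinds of powder perform comparably, but this class needs gels within minutes. I recommend going ahead with air-dried beads.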